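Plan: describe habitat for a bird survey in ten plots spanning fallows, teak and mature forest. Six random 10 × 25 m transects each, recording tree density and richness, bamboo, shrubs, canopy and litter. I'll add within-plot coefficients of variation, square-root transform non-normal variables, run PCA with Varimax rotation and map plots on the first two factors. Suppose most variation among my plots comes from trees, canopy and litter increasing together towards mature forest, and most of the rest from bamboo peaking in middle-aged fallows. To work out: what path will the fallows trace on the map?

Let's follow a bamboo clump from the day its field is abandoned. Its surviving rhizomes send shoots into full sun, with few trees and little litter around them. By middle age it dominates the plot. Later, trees overtop it, its light dwindles, and dying culms go unreplaced. These changes take years, so as we lay tapes and walk between transects, it stays in the state we came to measure.

Could our analysis invent its path? PCA will put the shared rise in trees, canopy and litter on the first component and bamboo on the second. With two factors retained, Varimax turns the axes while preserving the arrangement of standardised scores. To lose the pattern, we would need substantial additional factors to mix in, but these two already hold most of the variation. Distinct groups of variables like ours also suit Varimax well.

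We might also suspect a horseshoe artefact, since PCA can bend a single gradient. Here the bend represents something our clump really lives through, its rise and decline. We simply shouldn't read the second factor as a process independent of succession.

So we expect an arch. With trees increasing rightwards and bamboo upwards, young fallows sit at lower left, middle-aged fallows climb to the top centre, and old fallows descend rightwards towards mature forest. Either axis may flip, and rotation may tilt the arch slightly. Young and old fallows can share similar bamboo scores while lying far apart on the forest axis.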